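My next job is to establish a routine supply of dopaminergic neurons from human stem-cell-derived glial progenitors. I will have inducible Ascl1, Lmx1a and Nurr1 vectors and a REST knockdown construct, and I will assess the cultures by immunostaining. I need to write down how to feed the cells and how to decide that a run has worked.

My instinct is to use standard NDiff227 with its cocktail and count neurons. That would look successful while leaving only a few percent positive for tyrosine hydroxylase (TH). Cocktail-free B27/Neurobasal gives similar neuron numbers with at least roughly ten times the TH fraction.

I need both changes, since the base contributes alongside removing the cocktail, whose main offender is CHIR99021. So I will keep 2 µg/mL doxycycline on from day 1 and change on day 3 to Neurobasal with B27 minus vitamin A (1:50), non-essential amino acids and L-glutamine (each 1:100), and penicillin-streptomycin (1:500). I still add LM22A4 (2 µM), GDNF (2 ng/mL), NT3 (10 ng/mL) and dibutyryl-cAMP (0.5 mM).

For my first batch, I will also run standard medium and the new base with either full cocktail or cocktail lacking CHIR99021. I will count TH and TAU per well on day 14, looking for TH in about a fifth of cocktail-free neurons. Extra dividing cells are expected. My routine will be the cocktail-free recipe, with runs accepted on TH yield.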